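When unlike objects agree in the one property being measured, an instrument reports a single kind. A stock of bacteriophages, the viruses of bacteria, can form one density band and look uniform under the electron microscope, yet hold two phages of similar build. Assembling all its sequencing reads reveals both genomes.

Pharmacologists meet this when sorting plasma by size. Certain fat-linked oligonucleotides travel in the fraction containing albumin, the obvious carrier. Yet the peak can remain when albumin is absent, possibly because scarcer proteins of similar size bind the drug. In each case, the measurement leaves identity open.

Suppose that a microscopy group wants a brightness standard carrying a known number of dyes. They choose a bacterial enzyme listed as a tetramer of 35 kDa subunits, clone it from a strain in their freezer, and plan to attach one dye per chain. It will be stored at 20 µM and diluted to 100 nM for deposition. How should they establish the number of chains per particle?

The convenient choice, a calibrated sizing column, would repeat the gamble. Assemblies are the lookalike particles here, and the database entry is the obvious candidate. A compact or dissociating hexamer can emerge where a tetramer should. A six-dye standard taken for four would make every later count a third too low.

Even agreement with a crystal structure cannot secure the number, because one cysteine peculiar to a strain can alter assembly. The group should compare the two sequences and run gels with and without reductant. They should then weigh the labelled particles by native mass spectrometry across 0.2 to 20 µM, and by mass photometry at 100 nM in the imaging buffer, at several times after dilution. Any disulfide-linked dimers call for repeating this with and without DTT.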